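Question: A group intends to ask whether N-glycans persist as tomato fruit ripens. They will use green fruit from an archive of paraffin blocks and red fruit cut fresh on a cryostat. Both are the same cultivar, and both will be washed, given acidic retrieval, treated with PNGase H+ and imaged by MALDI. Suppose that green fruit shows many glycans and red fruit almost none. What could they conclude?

Model answer: The two groups differ in handling as well as biology. Handling determines how much of a molecule stays in a specimen and how much can be reached, so a difference in recovery can pass for a difference in abundance.

Here only the green fruit has been fixed. In soybean nodules, fixed sections can give a few dozen N-glycan compositions where frozen ones give none, probably because uncrosslinked glycoproteins wash away or their glycans remain inaccessible. That has not been established for tomato, and findings are inconsistent across labs. But the bias would produce exactly this result, so they cannot conclude that ripening removes glycans.

They should use formalin fixation and paraffin embedding for both stages, as the default for plant N-glycan imaging. New green and red pieces should get 24 hours in 10% formalin, be embedded alike and be cut at 7 µm onto one slide. After dewaxing and retrieval near pH 3, the slide should be dried without the customary water exchange, since PNGase H+ prefers about pH 2.6. As a check, they should split one green fruit between the frozen and fixed methods. If only the fixed half gives glycans, preparation alone could account for the original contrast.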